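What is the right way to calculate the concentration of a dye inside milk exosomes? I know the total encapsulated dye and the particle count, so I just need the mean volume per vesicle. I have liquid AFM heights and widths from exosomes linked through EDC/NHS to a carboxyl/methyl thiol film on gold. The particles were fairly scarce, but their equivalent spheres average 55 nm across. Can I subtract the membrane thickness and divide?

Check that 55 nm before dividing by anything. That film can yield diameters about half what they should be, which means roughly eightfold too little volume and a correspondingly inflated concentration. Equivalent spheres compensate for flattening at constant volume. They cannot compensate for burst vesicles or selective binding, and your scarce particles hint at those problems.

Remeasure on mica coated with poly-L-lysine and glutaraldehyde, which generally gives better capture and less squashing. Use successive half-hour incubations of 0.01% poly-L-lysine, 0.2% glutaraldehyde and exosomes in amine-free buffer, washing with PBS after every one. Keep the sample wet and scan in tapping mode within a day.

Take the height H and tip-corrected half-height width D of about 100 vesicles, and find d = (D²H)^(1/3). Confirm the distribution against electron microscopy of that stock, since the two chemistries have had little direct testing.

Once the sizes agree, calculate each internal volume as π(d − 2t)³/6, where t is membrane thickness. Average those volumes, multiply by your particle count, and divide the encapsulated dye by that total.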